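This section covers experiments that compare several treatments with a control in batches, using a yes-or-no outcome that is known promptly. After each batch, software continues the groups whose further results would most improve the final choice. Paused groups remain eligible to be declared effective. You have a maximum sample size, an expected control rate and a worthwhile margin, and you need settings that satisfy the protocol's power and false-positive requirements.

1. Simulate one full-size stage, confirming adequate power and spare type I error. Expected-loss dropping can raise false positives even with the total and final rule unchanged.
2. Add dropping at that total. Under the null, enlarge the first stage batch by batch until familywise error meets target. This matters most, probably because pausing a group early preserves a misleading estimate.
3. Recheck power, and only then tune the stopping threshold, since it governs when you finish and leaves premature dropping possible.
4. Validate on fresh simulations, because tuning can exploit simulation noise.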